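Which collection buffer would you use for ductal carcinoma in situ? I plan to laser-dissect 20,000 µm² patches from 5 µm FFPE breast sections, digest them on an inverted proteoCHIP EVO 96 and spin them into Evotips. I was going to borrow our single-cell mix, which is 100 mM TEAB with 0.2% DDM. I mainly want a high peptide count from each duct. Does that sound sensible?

Drop the DDM, and bring the TEAB down to 25 mM. Your mix contains detergent to limit losses to surfaces, but with FFPE breast tumour in droplets hanging from that Teflon chip, followed by Evotips, you get the most peptides and proteins with none. Cutting it to 0.02% still costs identifications, as does holding it back until after decrosslinking.

Put 13 µL over each patch. Flip the chip onto a 96-well plate chilled to −20 °C, give it 40 minutes on a 90 °C block with the lid off, and let it cool for five. Add 2.5 µL of detergent-free trypsin/Lys-C at 5–10 ng/µL and leave it hanging for an hour at 37 °C. Finish with 1 µL of 10% formic acid and spin into conditioned tips.

Not every lab sees the same effect, so confirm it in your first batch with five or more matched patches in plain TEAB and as many with 0.02% DDM, searching each group independently. Stay with plain TEAB unless DDM wins on peptides by more than your replicate scatter.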